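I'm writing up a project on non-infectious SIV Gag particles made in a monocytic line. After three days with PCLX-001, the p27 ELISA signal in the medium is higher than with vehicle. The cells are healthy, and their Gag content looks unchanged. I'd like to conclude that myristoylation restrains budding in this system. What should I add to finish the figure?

Measure pelleted Gag before concluding that. Your ELISA also counts soluble antigen, and unassembled Gag may escape cells, raising p27 while particle production collapses. Clear the medium at 3,000 g for 10 minutes, keep an ELISA aliquot, and spin the remainder through 20% sucrose at roughly 120,000 g for one hour at 4°C. Blot equal pellet proportions and compare treated with vehicle. More total antigen with less pelleted Gag suggests blocked assembly. This pattern comes from limited HIV-1 Gag work, so let your pellets decide for SIV.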